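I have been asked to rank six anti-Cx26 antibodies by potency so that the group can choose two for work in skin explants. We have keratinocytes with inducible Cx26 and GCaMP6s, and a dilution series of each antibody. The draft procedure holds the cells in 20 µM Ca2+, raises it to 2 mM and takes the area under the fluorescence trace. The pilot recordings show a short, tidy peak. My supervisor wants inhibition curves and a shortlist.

Every curve will be scaled to the unblocked response, so I need to get that right first. That lone peak bothers me. These cells should give a spike within 20 seconds of Ca2+ addition, then a broad wave peaking at 2–3 minutes that supplies much of the area. Holding them at 20 µM favors channel opening but can eliminate the wave, leaving little signal with which to tell antibodies apart.

The wave may be amplification by intracellular stores, which deprivation could drain. That explanation is untested and the threshold is poorly established, so I will check our line before spending antibody.

1. I will induce Cx26 and GCaMP6s for about 24 hours, since uncontrolled expression of leaky channels kills cells.
2. I will equilibrate confluent cultures in 60 µM Ca2+ for 15 minutes at room temperature, with sister cultures at 20, 40 and 100 µM. I will keep the concentration that preserves both phases and best separates untreated cells from those given 100 µM flufenamic acid.
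3. Using each culture once, I will image a 20-second baseline at one frame per second, raise Ca2+ to 2 mM and record for ten minutes.
4. I will finish with about 0.4 µM ionomycin, whose peak must clearly exceed both earlier peaks to rule out indicator saturation.
5. I will subtract baseline to get ΔF = F − F0, average across cells, divide by peak ionomycin ΔF and integrate from Ca2+ addition until just before ionomycin.
6. Only then will I run the dilutions, alongside unblocked, uninduced and flufenamic acid controls.

A good antibody at saturation might remove roughly four fifths of the area. Any that pushes traces below baseline needs a dye uptake check, because its area no longer measures Ca2+ load. I will base the shortlist on apparent potency, since halving this area need not mean blocking half the channels.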